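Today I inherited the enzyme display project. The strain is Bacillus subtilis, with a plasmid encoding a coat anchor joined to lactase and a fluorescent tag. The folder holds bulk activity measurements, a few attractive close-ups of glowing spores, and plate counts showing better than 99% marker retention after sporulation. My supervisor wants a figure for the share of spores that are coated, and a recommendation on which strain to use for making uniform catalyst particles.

The usual shortcut is to quote retention as coverage, but that only tells me which viable spores carried the marker. The mother cell still has to make the fusion, which must mature, assemble and stay on. With a plasmid, a sizable share can end up dark while nearly all remain resistant. No segregation calculation will give me that share.

Since uniformity is the goal, I will put a single copy into amyE under the anchor's own promoter and ribosome binding site. I expect less signal per spore but more spores labeled, perhaps upward of nine in ten. That expectation is borrowed from exosporium proteins in a single species, so I must test it here.

For both strains, I will mark a few hundred spores in brightfield and only then judge fluorescence against the untagged parent. Coverage is p = positives/n for n marked spores, with standard error sqrt(p(1 − p)/n). I will repeat this on independent batches and plate each one. Any dark fraction beyond the drug-sensitive fraction is not explained by marker loss.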